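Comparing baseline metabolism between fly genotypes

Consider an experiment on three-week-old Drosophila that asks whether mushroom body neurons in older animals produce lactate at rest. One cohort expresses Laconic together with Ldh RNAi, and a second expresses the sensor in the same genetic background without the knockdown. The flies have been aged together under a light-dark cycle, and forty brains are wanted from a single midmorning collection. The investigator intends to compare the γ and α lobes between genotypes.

Transfer each brain promptly from PBS into ice-cold 4% paraformaldehyde, using one duration between 30 and 45 minutes. Relative steady-state differences withstand this treatment, whereas imaging forty living brains would sacrifice the common collection time. Rinse, mount uniformly, and measure background-corrected YFP/CFP in each lobe. Knockdown is expected to raise the γ ratio alone, signifying less lactate and pointing to resting production by Ldh. The procedure has had little independent testing, so confirm that a 40 mM lactate bath before fixation lowers the ratio relative to PBS. Kinetic questions still require living tissue.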